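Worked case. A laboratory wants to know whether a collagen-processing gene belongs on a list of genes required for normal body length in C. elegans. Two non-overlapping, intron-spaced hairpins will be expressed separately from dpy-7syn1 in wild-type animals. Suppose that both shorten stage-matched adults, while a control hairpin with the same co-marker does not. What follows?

The trigger is made in one tissue, and its reach is unmeasured. This matters whenever a conclusion depends on which neighbouring cells were affected, since a mobile signal need not act next door. Hairpins of this design, apparently with dpy-7syn1, which lacks the native promoter's weak seam activity, can silence hypodermal GFP yet visibly spare the seam. The reason is unknown and findings on spread vary between laboratories, so claims about location call for reporter checks.

This list, though, records only whether a gene is required. Whether silencing stays in the hypodermis or extends to the seam, reducing the gene's activity has shortened the animal. Two independent fragments make an off-target effect unlikely, and the control accounts for carrying a hairpin array. Conclude that the gene is needed for normal length, and add it to the list.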